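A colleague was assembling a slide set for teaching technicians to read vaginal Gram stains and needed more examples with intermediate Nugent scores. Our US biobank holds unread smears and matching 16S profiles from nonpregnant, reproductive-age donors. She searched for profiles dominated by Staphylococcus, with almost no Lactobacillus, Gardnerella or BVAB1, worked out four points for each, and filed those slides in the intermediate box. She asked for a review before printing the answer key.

Hold the answer key, because these slides are likeliest to score 0–3. Communities dominated by Staphylococcus or Enterococcus usually fall a category below the arithmetic. The cause is untested, but reads are proportions and smears are counts: just one to four Lactobacillus-like rods per field score 2 when other scored morphotypes are absent.

Have the candidates scored blind, tabulate scores by community subtype, and use that table to guide further searches. Evidence for these rare communities is thin and some slides will score higher, so label each from its actual reading.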